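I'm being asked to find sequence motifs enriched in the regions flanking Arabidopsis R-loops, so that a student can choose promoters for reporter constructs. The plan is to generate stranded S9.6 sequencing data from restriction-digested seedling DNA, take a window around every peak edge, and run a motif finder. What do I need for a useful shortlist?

Those windows would mostly be centered on restriction sites, so I'd rediscover our enzymes' recognition sequences. The preparation has to change first.

Mung bean nuclease followed by shearing removes much of that bias while keeping the Arabidopsis map largely the same. An equal dose of S1 keeps it much less well. Even the new edges might be sonication breaks, so I can't assume they locate junctions to the base.

I'll request mung bean digestion (5 U per 100 µl, 37 °C, overnight), phenol-chloroform cleanup and sonication to around 250 bp before the pulldown, then search broad windows.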